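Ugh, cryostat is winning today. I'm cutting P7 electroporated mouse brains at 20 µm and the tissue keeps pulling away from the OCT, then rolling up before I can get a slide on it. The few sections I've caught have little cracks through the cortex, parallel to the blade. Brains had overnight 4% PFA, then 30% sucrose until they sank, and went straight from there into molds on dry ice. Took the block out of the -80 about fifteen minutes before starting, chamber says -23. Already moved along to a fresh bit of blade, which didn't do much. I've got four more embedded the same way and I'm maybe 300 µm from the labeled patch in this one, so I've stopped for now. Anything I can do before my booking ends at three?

Your block is most likely too cold, since fifteen minutes out of the -80 isn't long, and cracks parallel to the blade fit brittle tissue. Set the chamber, and the specimen head if it's separate, to about -18 and leave it for 30 minutes. Put the next block in now too. For a quick test, hold a gloved thumb on the face for a few seconds and cut. If the next section or two improve, it's temperature.

The separation probably also reflects a film of sucrose that stopped the OCT bonding. Smear a little fresh OCT into any gap and let it freeze. Cut slowly, guiding the leading OCT edge with a cold brush or adjusting the anti-roll plate, then pick up on a room-temperature charged slide. If the cracks persist, tighten the blade and chuck and try 30 µm.

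You have about fifteen sections before the patch, so practise on an unlabeled region of another block. If it isn't cutting cleanly by half past two, seal the face with OCT and return it, wrapped, to the -80.

Should the others separate too, thaw one in 30% sucrose, soak it in 1:1 sucrose and OCT for a few hours, blot, and give it 30 minutes in OCT before refreezing. Alternatively, cut 40 to 50 µm floating sections, where separation hardly matters.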